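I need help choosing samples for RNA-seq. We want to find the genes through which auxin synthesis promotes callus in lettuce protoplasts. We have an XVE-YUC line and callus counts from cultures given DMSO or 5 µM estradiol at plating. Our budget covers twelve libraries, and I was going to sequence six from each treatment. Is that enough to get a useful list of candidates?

Before buying libraries, establish which cultures actually make more callus than wild type. Uninduced XVE can express enough YUC to promote callus, while strong induction can pass the optimum. Your proposed contrast could cancel out the genes you want and return mostly responses to excess auxin.

Run both genotypes at equal density in your normal medium, untreated and with vehicle, 0.1, 1 or 5 µM estradiol, holding DMSO at 0.1% in treated wells. Apply treatments at plating or, in separate wells, just ahead of the first divisions, which may be more effective. Score calli per protoplast across three isolations. Test the genotype difference under each treatment, especially those without estradiol, with isolation as a block and a multiple-testing correction. Measure YUC transcript as well.

Then sequence both genotypes under vehicle and the best induction treatment, with three replicates each. If the uninduced line already outperforms wild type, that pair is a key contrast.

These settings come from limited Arabidopsis work, so let your lettuce counts decide, and verify candidates in an independent line.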